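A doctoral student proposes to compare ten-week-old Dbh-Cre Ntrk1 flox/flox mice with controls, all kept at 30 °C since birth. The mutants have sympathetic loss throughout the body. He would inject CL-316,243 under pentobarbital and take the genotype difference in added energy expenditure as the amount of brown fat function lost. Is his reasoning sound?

Each response reflects both tissue capacity and delivery of drug, oxygen and fuel. Let P be the control-minus-mutant gap under pentobarbital and W the gap awake under matched conditions. Then P = W + (P − W). In this line the bracketed, anesthesia-dependent term can make up most of P, so P can be large with normal brown fat. Measuring awake removes that term. W may remain positive in males, but it still includes delivery. He should therefore measure W within each sex, and blame brown adipocytes only if isolated cells also respond poorly to CL.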